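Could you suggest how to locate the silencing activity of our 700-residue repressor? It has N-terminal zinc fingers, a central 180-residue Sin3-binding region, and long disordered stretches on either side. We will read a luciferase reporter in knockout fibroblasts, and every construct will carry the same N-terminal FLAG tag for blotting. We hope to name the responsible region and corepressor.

Losing the antibody epitope is a common fear in mapping, but your shared tag takes care of that.

The harder problem is that a famous domain, surrounded by uncharted sequence, invites removal in one piece. An excision that big can put an adjacent element out of action while expression and distant functions persist. If repression resides in one of your disordered stretches, a mutant lacking the center could bind DNA, fail to silence, and falsely implicate Sin3.

So build two series in one isoform. Trim from each end to find the smallest fragment that represses, keeping each fragment fused to the DNA-binding fingers, and see whether it needs the center. Also delete consecutive blocks of about 20 residues through the center and both sides. If only a flanking block is required, and that flank represses without the center, assign the activity there.

Swap each required block for unrelated sequence of the same length, testing separately every activity you care about. Recovery marks a probable spacer, while continued failure suggests that the sequence matters. Shortlist corepressors only once the required block falls within your smallest active fragment.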